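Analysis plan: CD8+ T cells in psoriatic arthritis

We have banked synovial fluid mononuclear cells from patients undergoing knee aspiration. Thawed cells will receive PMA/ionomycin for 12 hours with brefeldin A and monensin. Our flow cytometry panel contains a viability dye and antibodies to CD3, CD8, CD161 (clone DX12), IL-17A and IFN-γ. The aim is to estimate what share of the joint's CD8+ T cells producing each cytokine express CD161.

Anti-CD161 will be added after permeabilization, together with the cytokine antibodies. PMA/ionomycin sharply lowers surface CD161, apparently through internalization, so conventional surface staining would score many responders as negative. DX12 still binds in fixed, permeabilized cells and recovers at least part of that signal.

Sample processing

1. An unstimulated aliquot from each patient will be reserved and otherwise handled identically.
2. Cells will receive viability dye, followed by surface CD3 and CD8 antibodies.
3. They will be fixed and permeabilized with a Foxp3/transcription factor buffer set, then Fc-blocked.
4. DX12, anti-IL-17A and anti-IFN-γ will be applied in permeabilization buffer for 30 minutes at 4°C.
5. Samples will be washed twice in that buffer and acquired.

Gating and endpoint

Permeabilized fluorescence-minus-one controls will define the gates, and an internal CD161-negative population will be inspected for nonspecific binding. For each cytokine, the endpoint is the number of CD161+ cytokine-positive CD8+ T cells divided by all CD8+ T cells positive for that cytokine. It will be reported as combined surface and intracellular CD161.

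Validation

The size of the bias is poorly established, so we will stain CD161 before fixation or after permeabilization in split samples from a few patients. For each order, retention is the stimulated CD161+ frequency divided by the unstimulated frequency. We expect later staining to bring it nearer one. The orders should roughly agree in unstimulated cells, where a fall after permeabilization would suggest epitope damage and a rise would suggest background or an existing intracellular pool. Persistently low retention will prompt a review of cell death and a shorter stimulation.

Limitations

Recovery may be incomplete, and the signal may include new protein trapped by the transport inhibitors. Any claim about CD161 status before activation would require sorting before stimulation.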